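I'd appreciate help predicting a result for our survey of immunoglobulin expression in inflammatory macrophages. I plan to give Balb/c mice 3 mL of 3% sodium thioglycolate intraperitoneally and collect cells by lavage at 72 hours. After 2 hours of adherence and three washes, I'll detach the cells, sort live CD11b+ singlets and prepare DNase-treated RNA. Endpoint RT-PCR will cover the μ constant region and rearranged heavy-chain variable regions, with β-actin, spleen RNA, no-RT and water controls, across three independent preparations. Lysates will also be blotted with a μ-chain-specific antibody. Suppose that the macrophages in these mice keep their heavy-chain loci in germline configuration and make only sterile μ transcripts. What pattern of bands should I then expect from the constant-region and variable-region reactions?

Sterile μ transcripts contain the constant exons but no joined VDJ, so pure macrophages would give only the constant-region band.

Would this preparation exclude B cells, though? The peritoneum is rich in B-1 cells, many of which express CD11b. Adherence and washing remove most, but those remaining can pass your gate. Even 0.1% of a million sorted cells is a thousand B cells carrying rearranged μ transcripts, ample for endpoint PCR. They could also contribute μ chain to the blot. Your negative controls cannot expose this, because the template is real RNA.

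To see the macrophages' own pattern, sort F4/80+ CD11b+ cells while excluding CD19+ and B220+ events, and test the RNA for Cd79a at comparable sensitivity. The variable-region band should then fade or vanish while the constant-region band persists.

As planned, expect bands in both reactions, with the variable-region product probably weaker than spleen's and coming from B-1 cells. β-actin should be positive, and the no-RT and water lanes blank.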